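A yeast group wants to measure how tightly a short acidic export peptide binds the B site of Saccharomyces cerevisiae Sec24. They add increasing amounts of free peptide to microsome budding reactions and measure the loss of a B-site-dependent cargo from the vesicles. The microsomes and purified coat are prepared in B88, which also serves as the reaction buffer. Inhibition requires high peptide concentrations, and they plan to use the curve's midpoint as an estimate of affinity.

The telling detail is B88, which contains about 160 mM acetate. The B site grips carboxylates through clustered arginines, and acetate can occupy that same pocket.

Assume simple competition between peptide L and acetate A, leaving cargo aside. Empty, peptide-bound and acetate-bound sites occur in the proportions 1 : [L]/Kd : [A]/Kd,acetate. Peptide occupancy is therefore

([L]/Kd) / (1 + [L]/Kd + [A]/Kd,acetate).

Setting this to one half gives

apparent Kd = Kd × (1 + [A]/Kd,acetate).

Acetate thus shifts the curve toward higher peptide concentrations, and by the same logic weakens baseline cargo capture. Its affinity is not established, so the shift cannot be calculated away. Instead, bring [A] close to zero.

Replace B88's potassium and magnesium acetate with equimolar KCl and MgCl2. Use chloride in the reaction, final microsome wash, coat and peptide stocks, and salt controls. Confirm that yeast microsomes still bud, then compare both anions at equal ionic strength, with and without peptide. Because cargo also competes, report the budding midpoint as an IC50 and obtain Kd by direct binding in chloride.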